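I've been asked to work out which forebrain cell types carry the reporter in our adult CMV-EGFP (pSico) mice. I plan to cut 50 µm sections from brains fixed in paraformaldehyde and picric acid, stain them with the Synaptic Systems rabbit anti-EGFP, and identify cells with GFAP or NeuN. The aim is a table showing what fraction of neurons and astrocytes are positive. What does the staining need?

Bright neurons won't tell me that I can see the astrocytes. In this tissue, routine staining labels many neurons strongly and astrocytes weakly, so my table would undercount them. Heating makes astrocytes stain much more strongly, possibly by exposing epitopes, though that is unproven. Before the primary antibody, I'll give the sections 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine. Transgene-negative sections will get the same heat, co-stain and imaging settings, and I'll count only astrocytes that are brighter than those.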